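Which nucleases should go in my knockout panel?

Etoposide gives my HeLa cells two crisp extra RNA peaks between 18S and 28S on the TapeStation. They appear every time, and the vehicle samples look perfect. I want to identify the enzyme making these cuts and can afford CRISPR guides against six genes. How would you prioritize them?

Best answer: Hold the order until you have tested those very cultures for Mycoplasma by PCR. Your panel assumes the peaks reflect the cells' own drug response, but chemotherapy usually smears rRNA in clean cells, and infection can replace that smear with crisp bands. Perfect vehicle samples don't exclude infection, and a contaminated stock can repeat beautifully.

If the test is positive, redo the treatment in verified clean cells. Apoptosis can also yield discrete fragments, so you may still have a project, but choose genes only if the peaks appear without infection.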